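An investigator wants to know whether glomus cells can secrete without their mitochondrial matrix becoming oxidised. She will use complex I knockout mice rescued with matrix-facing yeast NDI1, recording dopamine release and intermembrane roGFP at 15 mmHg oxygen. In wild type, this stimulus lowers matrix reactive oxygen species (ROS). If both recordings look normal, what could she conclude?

Her argument would borrow an unmeasured property from the native system after one of its parts has been exchanged. Yet a new part can deliver the old output while changing where the signals along the way arise.

Here the borrowed property is the matrix fall. NDI1 reverses it, probably because the enzyme stalls and leaks electrons as reduced ubiquinone accumulates. The intermembrane signal still rises, so she would report secretion without matrix oxidation in cells whose matrix was oxidising.

She could conclude only that secretion and the intermembrane response return. To go further, she must measure on the side that NDI1 faces. Using matrix-targeted roGFP in cells free of other GFP, she should follow F400/F484 before, during and after hypoxia in wild-type, knockout and rescued cells. A reversible increase confined to the rescued group would indicate rescue with relocated ROS, without proving that ROS drives secretion.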